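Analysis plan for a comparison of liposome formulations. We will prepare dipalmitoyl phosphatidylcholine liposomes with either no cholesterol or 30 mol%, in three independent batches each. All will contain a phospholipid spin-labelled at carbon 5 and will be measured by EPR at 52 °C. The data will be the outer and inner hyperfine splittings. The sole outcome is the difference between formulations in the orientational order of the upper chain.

Most analysts would start by calculating the probe's order parameter from the splittings and reading it as a measure of chain order. That is appropriate here.

Trouble arises when a probe's change in speed is assigned to the surrounding lipid. In simulations of this lipid's fluid phase, cholesterol makes the carbon-5 nitroxide about twice as slow but leaves the host segment's effective correlation time almost unchanged. Findings vary between labs, so a claim about speed would need its own check, with both formulations simulated and order and time fitted separately for matched probe and host axes.

Our only outcome is order, on which the simulated probe and host agree closely, and both show strong ordering by cholesterol. The disagreement over times therefore doesn't affect our question.

We will calculate the order parameter for each batch with the standard polarity correction, then report the difference between formulation means with a confidence interval based on batches. We will describe an increase as greater upper-chain order and proceed without simulations.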